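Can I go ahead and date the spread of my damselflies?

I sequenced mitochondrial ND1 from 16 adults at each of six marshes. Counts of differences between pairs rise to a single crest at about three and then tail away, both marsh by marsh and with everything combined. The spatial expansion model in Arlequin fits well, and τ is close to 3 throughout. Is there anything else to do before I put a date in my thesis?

Yes, you can go ahead. Extra simulations are needed when two nonzero peaks recur or τ values split into groups, because the model can pass while describing only the dominant peak. Your separate and combined plots share one crest and your estimates agree, so that concern does not apply.

Calculate years as τ × g/(2μL), using generation time in years for g, the rate per site per generation for μ, and alignment length for L. Convert the bootstrap limits too, and show how the date shifts across plausible mutation rates.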